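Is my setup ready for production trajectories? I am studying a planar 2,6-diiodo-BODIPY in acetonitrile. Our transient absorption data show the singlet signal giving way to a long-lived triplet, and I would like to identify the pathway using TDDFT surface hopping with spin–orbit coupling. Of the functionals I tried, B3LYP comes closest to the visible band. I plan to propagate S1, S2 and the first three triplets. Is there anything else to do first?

Yes. Check the iodine lone-pair states before committing to that functional or that state count. Your five states are probably all ππ*, with mutual spin–orbit couplings (SOC) of a few cm⁻¹. Excitations from the in-plane lone pairs (nπ*) couple to them by hundreds of cm⁻¹ or more, so they can matter even from 2 eV above S1. They involve charge transfer, and B3LYP can drop them by over 1 eV. Mixing goes roughly as (SOC/gap)², so a gap half its proper size gives about four times the mixing.

Start with ADC(2) at the ground-state geometry. Request about ten singlets and ten triplets, and keep adding roots until you have nπ* states from both iodines and the lowest πσ* and nσ* excitations into the C–I bonds.

Next, run your candidates, including M06-2X and BHLYP, with the same triple-zeta basis and iodine pseudopotential. Use the Tamm–Dancoff approximation if your trajectories will.

Match the states by orbital character and list energy, order, SOC and Λ = Σ c_ia² ∫|φ_i||φ_a| dr, where c_ia is the normalized amplitude from occupied orbital i to virtual orbital a. A Λ below 0.3 suggests charge transfer. Look for nπ* states as nearly degenerate singlet–triplet pairs around 0.15–0.2, and ππ* states around 0.45–0.75.

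The decisive step is to throw out every functional that badly underestimates the nπ* or σ* energies. Rank the remainder on singlet and triplet ordering and energies. You may have to tolerate an S1 that is 0.4 eV or more too high, and you can keep B3LYP for a separate absorption spectrum.

Then enlarge the dynamics to cover the strongly coupled states in your list. Finally, recheck energies and SOC toward the excited-state minimum, with ADC(2) if affordable, and along out-of-plane bends, which lend iodine character to ππ* states.

The evidence here is thin, and the effect on crossing times is unmeasured. Running trajectories with a second functional would show your own sensitivity.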